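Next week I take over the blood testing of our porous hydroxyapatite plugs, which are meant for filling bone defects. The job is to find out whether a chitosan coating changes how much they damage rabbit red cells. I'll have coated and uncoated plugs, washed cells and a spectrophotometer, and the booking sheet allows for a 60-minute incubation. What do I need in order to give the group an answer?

An early hemolysis reading describes only the contact so far. Some porous ceramic scaffolds spare red cells for an hour yet lyse many within a day, and only then do their coatings look different. I don't know whether hydroxyapatite does this to rabbit cells, so I should look.

I'll run separate triplicates for 1 and 24 hours at 37 °C, each set with its own untreated and water-lysed controls. From blank-corrected supernatant absorbances, I'll calculate 100 × (sample − untreated)/(lysed − untreated). I'll report both percentages and judge the chitosan on the day-long exposure.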